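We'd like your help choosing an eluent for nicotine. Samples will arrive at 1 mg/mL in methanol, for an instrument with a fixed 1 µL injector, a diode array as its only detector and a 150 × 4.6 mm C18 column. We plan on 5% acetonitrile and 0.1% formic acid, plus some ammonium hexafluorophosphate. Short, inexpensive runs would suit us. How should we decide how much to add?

The familiar objection to this salt is that it suits mass spectrometry poorly, which is irrelevant with your detector.

My concern is that you have reasons to minimize the ingredient that retains your analyte, while injecting a solvent quite different from the eluent. As a counterion is reduced, retention can remain adequate after peak shape has become unreliable. The injected plug may disrupt its local equilibrium, but that is only a proposal.

Choosing by retention and cost could easily lead you to 5 mM. There, 1 µL of methanolic nicotine can produce irregular peaks that differ on every run, despite occupying less than a thousandth of the void volume. You could lose days servicing a healthy injector.

Use 20 mM in the aqueous component, about 3.26 g/L. At 25 °C, expect a retention factor around 6 and tailing around 1.2, with your microlitre of methanol tolerated. To shorten runs, raise the acetonitrile or temperature and leave the salt alone, because the safe boundary between 5 and 20 mM is unknown. Your injector rules out dropping to 0.5 µL, so a low-salt method would mean getting samples into mobile phase. Column brands may differ, so finish by comparing the shapes of six injections of your strongest sample under the final conditions.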